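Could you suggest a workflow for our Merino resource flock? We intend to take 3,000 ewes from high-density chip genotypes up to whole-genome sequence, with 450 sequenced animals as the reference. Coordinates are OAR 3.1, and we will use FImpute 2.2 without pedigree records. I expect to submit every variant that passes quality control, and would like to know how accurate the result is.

Drop chromosome 10 at 70–74 Mb and record it as unimputed, since leaving it in can abort that chromosome.

Completed chromosomes can still hide bad stretches. Are sparse chip markers responsible? Plausibly, though misaligned duplications or assembly errors could be instead. To locate those stretches, withhold each fifth of your sequenced animals in turn, mask them to chip density and impute them. Average the true-versus-imputed correlations of off-chip variants per 1-Mb window. Keep windows scoring under roughly 0.7, but flag them as unreliable.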